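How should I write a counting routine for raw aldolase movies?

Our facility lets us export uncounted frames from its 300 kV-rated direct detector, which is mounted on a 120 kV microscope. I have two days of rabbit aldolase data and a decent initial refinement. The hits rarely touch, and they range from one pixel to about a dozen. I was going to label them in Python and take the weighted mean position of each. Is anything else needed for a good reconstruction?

Yes, the bigger hits need their own rule. At 120 kV their peak seems to stay close to the entry point, but a weak skirt of charge pulls the weighted mean elsewhere. Simulations point to backscattering. For these hits, keeping the footprint works best, followed by the brightest pixel, then the weighted mean. The unweighted centre is worst.

1. Apply the gain reference, threshold, and join connected pixels into hits.
2. Find your size cutoff. Build a map from each hit size with equal numbers of hits and the same particles and alignments, and see where the half-map Fourier shell correlation (FSC) sharply worsens. Try five pixels first.
3. Below the cutoff, use your weighted mean at sub-pixel precision.
4. At or above it, add 1/N to all N pixels of the hit. This is the key change, because each electron still counts once while contributing less high-frequency noise. You can experiment with I^p/ΣI^p, where I is pixel intensity, but p = 0 is the sensible default.
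5. If you can only save coordinates, save and flag the brightest pixel of each large hit. Multiply the Fourier transform of the large-hit image by w = sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)] before combining it with the small-hit image. NPS is the noise power spectrum, and SNR = 2FSC/(1 − FSC) at equal counts. Such weighting adds little if you followed step 4.
6. With all hits included and alignments frozen, plot your SNR divided by that from plain centroids. Look for a gain of around a fifth at half Nyquist, growing at higher frequencies. Knife-edge measurements can be too unstable for this check.
7. Rerun everything from motion correction, so that alignment benefits too.

Expect tenths of an ångström at most, and remember that chromatic aberration remains. This advice derives from one detector model, so confirm the ranking on your own data.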